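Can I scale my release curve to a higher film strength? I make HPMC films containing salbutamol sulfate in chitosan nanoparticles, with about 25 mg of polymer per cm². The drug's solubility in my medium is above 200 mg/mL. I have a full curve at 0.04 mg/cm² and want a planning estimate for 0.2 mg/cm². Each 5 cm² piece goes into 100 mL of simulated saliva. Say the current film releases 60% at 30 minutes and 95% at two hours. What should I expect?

The number that matters is your solubility of more than 200 mg/mL, set against a dose of only 1 mg per piece. A fivefold loading increase in a nanoparticle HPMC film does deserve a second look, because with amorphous particles of a poorly soluble drug, the stronger film can release less mass than the weaker one. Curcumin–chitosan particles behave that way. Whether the drug precipitates in the gel or in the medium is unresolved, and such films need testing at their intended loading.

Scaling is reasonable for a freely soluble drug that stays below saturation in both places and is too dilute to change the matrix. You can confirm that on paper.

Start with the medium. Your new piece contains 0.2 × 5 = 1 mg. Complete release into 100 mL gives 0.01 mg/mL, which is at least twenty thousand times below saturation.

Next, consider the wet film. A piece contains 125 mg of polymer. If it absorbed only an equal weight of water, about 0.125 mL, and all the drug dissolved before any escaped, the concentration would be 8 mg/mL. That is still at least twenty-five times below saturation, and further swelling only dilutes it.

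Then look at composition. The drug is 0.2 ÷ 25, or 0.8%, of the polymer mass, so the matrix remains essentially the same.

All three conditions hold, so multiply the new content by the existing fraction released at each time. At 30 minutes, that gives 1 mg × 0.60 = 0.60 mg. At two hours, it gives 1 mg × 0.95 = 0.95 mg. Do likewise for your other time points, substituting the assayed content for the nominal value once you have cast the batch.

Keep your HPMC formulation and plan on the same percentage curve, with five times the released mass.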